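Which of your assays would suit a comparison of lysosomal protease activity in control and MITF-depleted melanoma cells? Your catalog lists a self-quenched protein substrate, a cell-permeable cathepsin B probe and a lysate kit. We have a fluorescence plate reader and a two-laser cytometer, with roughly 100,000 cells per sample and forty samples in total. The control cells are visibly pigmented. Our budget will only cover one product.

I'd choose the self-quenched protein substrate and read it on your cytometer. It reports overall lysosomal proteolysis, and 100,000 cells is ample. Melanin absorbs light, so paler MITF-depleted cells can look falsely more active, especially in lysates. Flow reduces that problem without eliminating it.

1. Check that the dye matches your lasers and that the pack covers forty samples plus a pilot and controls.
2. Start with 10 µg/mL for 1 to 2 hours, wash, and chase for 2 to 4 hours, choosing a time when the signal is still rising.
3. For each condition, include unstained cells and cells given 100 nM bafilomycin A1 from an hour before loading, to establish background.
4. Borrow a pH-insensitive fluorescent dextran of similar color and load parallel wells, since lower uptake would look like weaker proteolysis. Normalizing to it helps correct for both uptake and pigment. Losing MITF's relatives TFEB and TFE3 can reduce uptake even in fed fibroblasts. That varies and may not apply to MITF, so compare a short dextran pulse in your cells before ordering.
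5. Collect 10,000 live single cells and compare background-subtracted medians. Check the gates for each condition, because pigment raises side scatter.

The cathepsin B probe is better if that enzyme is your focus, or if uptake differs greatly or can't be checked. The lysate kit suits measuring enzyme activity independently of lysosomal pH, but your material is tight, and you would need to spike free fluorophore into the lysates to correct for melanin.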